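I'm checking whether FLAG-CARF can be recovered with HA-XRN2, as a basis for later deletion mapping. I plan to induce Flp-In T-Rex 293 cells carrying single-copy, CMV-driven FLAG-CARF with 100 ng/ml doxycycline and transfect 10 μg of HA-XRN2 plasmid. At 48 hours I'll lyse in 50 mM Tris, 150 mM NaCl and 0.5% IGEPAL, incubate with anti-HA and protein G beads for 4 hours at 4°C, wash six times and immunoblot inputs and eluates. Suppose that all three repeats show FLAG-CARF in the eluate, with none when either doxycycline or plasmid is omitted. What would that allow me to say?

Let's start with what else could put a FLAG band in our eluate. CARF might stick to the beads or antibody, but the no-plasmid sample contains induced CARF and both reagents, and it comes out blank. Provided its input shows comparable CARF, sticking cannot explain the signal. The no-doxycycline sample tells us that the band depends on CARF induction, which argues against antibody chains or a cross-reacting protein.

Next we should consider abundance. Even single-copy CMV expression can exceed native levels, and transfected XRN2 probably will, so we could be favouring an association that is rare normally. That would matter for a claim about endogenous proteins. Here we are asking whether these tagged constructs can be recovered together, and the deletion mapping will use the same system, so even substantial overexpression leaves our answer intact.

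Could RNA or another protein bridge them? That is plausible in this mild lysis buffer, and it limits what we call the mapped region: it would be required for association, without necessarily being a contact surface. The recovery would still be real.

We could therefore say that FLAG-CARF reproducibly and specifically co-immunoprecipitates with HA-XRN2 from these 293 lysates under these conditions. That is a sound basis for deletion mapping, although it does not establish direct binding or association at native levels. We can go ahead, carrying the full-length pair as the positive control and judging each deletion against its input level and the amount of HA-XRN2 captured.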